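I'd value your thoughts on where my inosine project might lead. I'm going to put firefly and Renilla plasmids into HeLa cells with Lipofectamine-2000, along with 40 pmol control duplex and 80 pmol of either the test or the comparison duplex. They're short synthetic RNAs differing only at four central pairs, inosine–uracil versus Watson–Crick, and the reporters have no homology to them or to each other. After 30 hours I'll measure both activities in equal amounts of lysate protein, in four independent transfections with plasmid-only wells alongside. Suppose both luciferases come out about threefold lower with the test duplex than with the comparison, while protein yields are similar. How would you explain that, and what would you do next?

If I imagine this result misleading me, I first suspect an accidental sequence effect, since changing four pairs also changes what a strand could recognise if loaded into Argonaute. But it would have to repress two unrelated reporters by about the same threefold, while its near twin spared both. Chance seed matches usually have modest effects, and central changes leave most or all of the seed intact. Silencing a host factor that both reporters need is conceivable, but also a long shot.

The other step I can't see is plasmid delivery, because both reporters travel in the same complexes and equal protein doesn't establish equal uptake. Still, the two mixtures contain the same amount of RNA with essentially the same length and charge, so I can't see four pairs cutting delivery by two thirds. Similar protein yields also argue against substantial cell loss.

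My explanation would be that the inosine–uracil duplex lowers gene expression in trans, without needing homology, perhaps by binding proteins involved in translation or mRNA handling. I would report each luciferase per unit protein, since the firefly-to-Renilla ratio would erase the effect. Next I would measure both reporter mRNAs, with plasmid DNA removed, and test directly transfected reporter mRNA to separate transcript supply from translation. Puromycin labelling and eIF2α phosphorylation would show whether endogenous synthesis and stress signalling are involved. A second inosine duplex with different flanks would test generality, and a biotinylated duplex pull-down would identify candidate binding proteins.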